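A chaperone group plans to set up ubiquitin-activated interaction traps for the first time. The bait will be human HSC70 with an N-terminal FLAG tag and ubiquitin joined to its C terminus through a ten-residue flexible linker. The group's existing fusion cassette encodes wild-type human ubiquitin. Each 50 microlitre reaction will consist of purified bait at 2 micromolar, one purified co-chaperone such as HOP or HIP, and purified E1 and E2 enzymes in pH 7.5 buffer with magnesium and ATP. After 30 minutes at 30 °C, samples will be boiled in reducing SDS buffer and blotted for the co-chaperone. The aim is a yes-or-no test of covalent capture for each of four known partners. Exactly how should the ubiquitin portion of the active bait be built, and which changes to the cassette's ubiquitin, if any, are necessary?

What must the ubiquitin do? E1 has to activate its terminal carboxylate and pass it to E2, after which a lysine on the bound partner attacks the thioester. The fusion must therefore end exactly at glycine 76, with nothing after it.

Do I need to remove ubiquitin's lysines? They could accept another bait molecule and form chains, consuming some bait. However, there is no free ubiquitin or proteasome here, and I am blotting for the co-chaperone. A ladder would still answer yes, so neither a lysine 48 substitution nor a lysine-free version is necessary.

What about protection from deubiquitinases? That could matter in cells or lysate, but these purified reactions contain none. Would altering the isoleucine 44 patch reduce unwanted binding? There are no competing ubiquitin receptors to exclude, and I would risk impairing activation and transfer.

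Could a shifted band mislead me? Boiling with reductant removes thioesters, disulfides and noncovalent complexes while preserving isopeptide bonds. Since the bait is the only source of ubiquitin, a bait-sized shift that requires its terminal glycines would indicate capture.

Could one partner work while another genuine partner fails? Yes, because HIP binds HSC70's nucleotide-binding domain, whereas HOP recognizes its C-terminal tail, including the free carboxylate that the fusion removes. The linker doesn't restore that group. Secondary contacts and irreversible trapping may be enough, but weak HOP capture is a risk that success with HIP would not exclude, and no ubiquitin mutation would fix it.

So what would I build? I would use the cassette's wild-type ubiquitin, residues 1 to 76, in frame after the linker and followed immediately by a stop codon, with no substitutions. I would run a matched inactive bait lacking the last two glycines, and check binding to the fusion before interpreting any negative from a tail-binding partner. I am highly confident that this ubiquitin will support capture, though less sure that all four partners will score.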